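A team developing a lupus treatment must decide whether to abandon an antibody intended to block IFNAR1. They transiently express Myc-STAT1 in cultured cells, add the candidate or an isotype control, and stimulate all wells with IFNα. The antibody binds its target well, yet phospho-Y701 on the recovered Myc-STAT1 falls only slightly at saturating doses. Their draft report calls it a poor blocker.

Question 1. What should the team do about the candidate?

They should keep it until they have retested it on endogenous STAT1 in untransfected cells. Overproduced STAT1 can carry Y701 phosphate that owes nothing to the receptor, so even a perfect blocker could leave a strong band.

Question 2. Which controls would reveal the source of the remaining signal?

They need wild-type and IFNAR1-knockout cells, each with and without IFNα, given empty vector or graded amounts of STAT1 plasmid. Background that appears with empty vector but is lost in knockouts suggests secreted interferon. Background that tracks STAT1 dose and remains in knockouts suggests overexpression. The latter rests on slim evidence and is absent in some systems, so it must be checked.

Question 3. What result would justify dropping the antibody?

In the untransfected retest, they should normalize phospho-Y701 to total STAT1 and divide each stimulated value by its matching unstimulated value. Good blockade brings this figure toward one. If it stays close to the strong induction seen with the isotype control, while knockouts remain quiet, the antibody really does block poorly.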